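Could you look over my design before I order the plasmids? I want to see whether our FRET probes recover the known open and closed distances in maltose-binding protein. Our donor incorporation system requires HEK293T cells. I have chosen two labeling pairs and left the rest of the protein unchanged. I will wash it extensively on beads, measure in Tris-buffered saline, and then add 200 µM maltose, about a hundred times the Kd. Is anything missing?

Order the plasmids with W340A. The unaltered pocket is likely to come out of those cells occupied by a host ligand that resists washing, so both readings would be closed. Weakening it lets the protein open, but shifts the Kd to roughly 280 µM. By [L]/(Kd + [L]), your 200 µM would fill under half the sites, so use 10 mM. The ligand explanation is only lightly documented. Check your own protein by titration, and call it open only after maltose produces a saturable distance change near the crystallographic prediction.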